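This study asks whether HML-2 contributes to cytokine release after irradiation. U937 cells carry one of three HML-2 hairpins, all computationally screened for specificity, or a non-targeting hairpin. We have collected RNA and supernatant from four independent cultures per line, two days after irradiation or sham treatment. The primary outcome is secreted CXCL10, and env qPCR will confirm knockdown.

We will quantify five additional endogenous retrovirus families before assigning any CXCL10 change to HML-2. Computational screening addresses sequence matches only, whereas losing HML-2 RNA might weaken interferon or NF-κB signaling and thereby lower unrelated families. Such spread has limited support and no established mechanism, so we will test for it directly.

Families will be selected for expression or radiation inducibility in U937 and will include distant ones lacking hairpin matches. Primers will sit in the least variable region of each cluster of copies and must not amplify HML-2. Every hairpin will be assessed separately under both treatments, on the env validation plate, with no-reverse-transcriptase wells.

The remaining fraction will be 2^(−ΔΔCt), normalized to reference genes and the treatment-matched non-targeting line. We define a meaningful loss as 20%, so a family is spared only if its lower 95% confidence limit exceeds 0.80.

If additional families decrease, we will attribute the outcome to reduced expression of several families after HML-2 targeting. If all are spared, we will report specificity within this panel.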